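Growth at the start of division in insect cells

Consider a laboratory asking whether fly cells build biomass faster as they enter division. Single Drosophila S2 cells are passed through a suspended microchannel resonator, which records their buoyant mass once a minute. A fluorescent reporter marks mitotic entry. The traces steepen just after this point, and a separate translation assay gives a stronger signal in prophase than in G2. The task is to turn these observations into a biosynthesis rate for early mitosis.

The steeper slope may overstate biosynthesis. Animal cells swell at mitotic entry, and solutes entering with the water can register as mass. Translation can rise simultaneously without causing the extra gain.

The remedy is to repeat the weighing with swelling suppressed. Add vehicle or the sodium–proton exchange inhibitor EIPA, initially at 10 µM, one to four hours before mitosis and keep it present. Adjust the dose until volume measurements show suppressed swelling with normal G2 growth. This check is essential in fly cells, since the supporting evidence comes from one mouse line.

Fit slopes over the last 30 minutes of G2 and the first 15 of mitosis, ending before the slowdown toward metaphase. Divide each by its window's mean mass, then take each cell's mitotic-to-G2 ratio. Compare translation with and without EIPA using ten-minute O-propargyl-puromycin pulses.

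If translation is unchanged, the inhibited ratio is the better proxy for net biosynthesis, and the mean vehicle ratio minus the mean inhibited ratio estimates the swelling-associated part. If translation falls, the two contributions remain unresolved.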